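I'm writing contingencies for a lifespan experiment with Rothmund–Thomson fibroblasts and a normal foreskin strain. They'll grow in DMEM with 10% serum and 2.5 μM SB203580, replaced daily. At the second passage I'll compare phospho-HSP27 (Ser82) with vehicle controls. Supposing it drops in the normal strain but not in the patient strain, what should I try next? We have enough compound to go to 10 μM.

You would be troubleshooting a treatment on the word of a proxy. Whenever a proxy can be produced by more than one pathway, its persistence has two readings: the target is still working, or something else is sustaining the signal. Success in different cells can't distinguish them.

HSP27 gets its phosphate from MK2, downstream of p38, but also from other kinases. Assume the first reading wrongly and you will quadruple an adequate dose, inviting off-target effects throughout the lifespan curve.

Rothmund–Thomson fibroblasts can give precisely the pattern you describe while p38 is inhibited. The evidence is qualitative and narrow, and what maintains the band hasn't been identified.

Your next step should be a total MK2 blot of the same lysates, since p38 acts on MK2 directly. Don't substitute phospho-p38, which can rise while the drug blocks catalysis. Separate the 45–50 kDa region carefully and find the doublet in the patient vehicle lane, without which the test is inconclusive. If its upper, activated band persists under treatment, check your stock and dosing. If it disappears and the lower band remains, carry on at 2.5 μM and leave the HSP27 signal alone.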